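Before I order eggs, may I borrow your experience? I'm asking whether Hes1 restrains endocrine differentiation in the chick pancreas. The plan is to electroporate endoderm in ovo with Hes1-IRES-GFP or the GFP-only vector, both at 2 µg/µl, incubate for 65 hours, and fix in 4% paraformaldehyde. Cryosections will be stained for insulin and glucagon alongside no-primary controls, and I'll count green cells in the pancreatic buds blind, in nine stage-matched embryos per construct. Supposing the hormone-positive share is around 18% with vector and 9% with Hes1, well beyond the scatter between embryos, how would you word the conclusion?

I'd write: "Forced Hes1 expression in chick pancreatic endoderm roughly halved the proportion of electroporated cells expressing insulin or glucagon at 65 hours, from 18% to 9%, indicating that Hes1 is sufficient to restrain endocrine differentiation."

The thing I'd ask myself is whether a green cell really is a Hes1-expressing cell, since you're scoring the marker. With two separate plasmids, some cells could take up GFP alone. Here, though, both proteins come from one transcript, and translation from the IRES is usually the weaker of the two, so a visibly green cell will almost certainly have made Hes1. GFP does last longer than Hes1, so some cells might stay green after their Hes1 has fallen. But those would behave more like controls and pull the result towards 18%. They couldn't create the drop, so I'm happy with counting green cells.

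The comparison is also fair. Both groups get the same DNA concentration and handling, the embryos are stage-matched, and you're counting blind. Give the percentage for each embryo, with nine as the n per construct, and report the difference with its confidence interval.

I chose "sufficient" because you're adding Hes1; saying that the embryo's own Hes1 is required would be a claim for a loss-of-function experiment. For the question of whether Hes1 can hold these cells back from an endocrine fate, your design gives a clear answer. Order the eggs.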